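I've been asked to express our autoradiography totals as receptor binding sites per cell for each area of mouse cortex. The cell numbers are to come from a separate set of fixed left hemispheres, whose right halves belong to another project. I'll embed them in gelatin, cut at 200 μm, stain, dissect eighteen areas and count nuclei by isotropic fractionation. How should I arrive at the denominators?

One side of this ratio depends on physically recovering material from lots of tiny pieces, and the other doesn't. If each handling costs a trace, the traces can add up to a real deficit, and nothing in the numerator will cancel it.

For me, that means too few cells and so too many sites per cell. Summed counts from sectioned and microdissected cortex can run 25-30% under intact counts, probably from all the slicing, trimming and transferring. That would inflate my ratios by roughly 40%. Skipping washes and picking up every piece I can see won't guarantee recovery.

The proper calibration is to count the opposite cortex whole, with matching boundaries, divide by my regional sum, and scale that animal's areas accordingly. I don't have those hemispheres. But my preparation is the kind for which a factor of about 1.4 is a reasonable stand-in, so I'll multiply each raw count by it before calculating sites per cell. The figure is thinly supported, so I'll also carry through at least 1.25-1.6, show the raw counts, and label the results as estimates using a borrowed factor that assumes equal proportional loss across areas. Meanwhile I'll request a few complete brains, to section one side of each and measure my own factor against the other.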